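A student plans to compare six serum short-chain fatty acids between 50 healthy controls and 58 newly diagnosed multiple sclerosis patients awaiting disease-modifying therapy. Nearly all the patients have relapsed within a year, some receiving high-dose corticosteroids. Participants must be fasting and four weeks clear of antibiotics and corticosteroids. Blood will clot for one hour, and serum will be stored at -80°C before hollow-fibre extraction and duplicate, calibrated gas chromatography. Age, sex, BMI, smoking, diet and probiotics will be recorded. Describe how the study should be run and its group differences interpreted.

My first question is whether earlier corticosteroids could still be shifting the patients' fatty acids. The drug clears within days, and serum short-chain fatty acids turn over in minutes, so any carry-over would need a lasting change in gut flora or metabolism. That is possible, but to create a group difference it would have to be large, after at least four weeks, in just the treated subset. I think that unlikely, and treatment dates let me check.

I also wonder about losses or contamination during handling. These acids are mostly ionised at serum pH, so little evaporates from capped tubes, and a fixed clotting hour affects both groups alike. Blanks will reveal background acetate.

I would run the study as planned, with morning fasting draws, prompt freezing, and patients and controls mixed in each batch alongside internal standards, blanks and pooled serum. I would compare log concentrations, adjusting for the recorded covariates and correcting for six tests, then repeat the analysis without steroid recipients as a sensitivity check. Roughly, these numbers can detect differences of 0.55 to 0.7 standard deviations. I would read any differences as associations with early multiple sclerosis before disease-modifying therapy, without inferring causation or equating serum levels with gut production.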